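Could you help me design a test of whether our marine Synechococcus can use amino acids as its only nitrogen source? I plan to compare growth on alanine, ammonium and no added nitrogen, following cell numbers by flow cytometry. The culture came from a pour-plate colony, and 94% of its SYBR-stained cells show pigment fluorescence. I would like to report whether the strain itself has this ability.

Purify it first, because the unpigmented cells could release ammonium from alanine and mimic direct use. Another pour plate may let them swim to colonies. Instead, embed 100,000 live helper bacteria/mL, such as Alteromonas, in soft Pro99 agarose beneath a 0.2 µm filter, which admits only their chemical support. Spot roughly one cyanobacterium per 10 µL drop, and dry completely to immobilize contaminants. After four to six weeks, colony counts near the input support clonality. Run your nitrogen comparison on clones that pass broth and SYBR checks, rechecking purity afterward.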